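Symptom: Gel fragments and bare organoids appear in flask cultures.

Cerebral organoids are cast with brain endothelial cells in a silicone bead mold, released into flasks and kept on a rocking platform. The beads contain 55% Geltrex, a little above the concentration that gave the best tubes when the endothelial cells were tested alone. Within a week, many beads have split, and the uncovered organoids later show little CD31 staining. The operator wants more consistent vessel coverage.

Likely cause: The gel is too dilute for handling and agitation. Free-floating droplets are already fragile at about 60%, and pieces that break away take endothelial cells with them.

Remedy: Raise the Geltrex to 80%. On ice, combine 20 µL of gel with 5 µL of cells at 10 million per mL for each organoid. Let the beads set for 30 minutes at 37°C, release them gently, and wait three days before rocking.

Do this even if 80% produces almost no tubes with endothelial cells alone. The bead serves as a short-term carrier. As it wears away and the organoid enlarges, the cells arrive at the tissue and form their networks there. Avoid jumping to 95%, where delivery is slower and vessels are sparse and disconnected.

Verification: This starting value rests on limited experience with shaken plates. Put organoid-containing beads at 80% and adjacent concentrations through your own mold and rocker, with the same final cell density. Count unbroken beads, follow their area, and examine CD31 networks and ingrowth. Reduce the concentration only if those networks are insufficient and the softer beads hold together.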